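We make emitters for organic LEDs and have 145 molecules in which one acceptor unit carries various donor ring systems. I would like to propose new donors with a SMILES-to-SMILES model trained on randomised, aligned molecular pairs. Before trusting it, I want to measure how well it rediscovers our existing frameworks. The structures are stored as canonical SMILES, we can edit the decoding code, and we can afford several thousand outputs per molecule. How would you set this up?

Your constant unit is the acceptor, but canonical SMILES will often begin out in a donor. That matters because aligned pairs tend to share their first tokens, and a model decoding left to right appears to retain early atoms and change later ones. You risk getting old donors on altered acceptors. The largest gain should come from writing the acceptor first.

1. Express the acceptor as a substructure query and locate its atoms in every emitter.
2. Permute the numbering many times with RDKit's RenumberAtoms, writing each version with canonical=False.
3. Compare the matched atoms, in the new numbering, with _smilesAtomOutputOrder and retain strings that lead with the acceptor. One acceptor atom at the start is insufficient, since the path may turn straight into a donor. If branches always intervene, favour the earliest completion.
4. Choose one such string per emitter. Dividing the budget among several is untested.
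5. For a smaller extra gain, give the decoder the opening acceptor tokens as already generated. This needs no retraining. Make sure they neither fix a donor nor close an attachment site, and skip this if the acceptor may change.
6. Use multinomial sampling at temperature 1.2, dropping partial strings that cannot become valid. Spend your full budget, as a few hundred outputs will recover less.

Reduce everything to Bemis–Murcko scaffolds. An emitter's recall is distinct known scaffolds recovered divided by scaffolds known, omitting its own from both. Report the mean, and give pooled recovery separately.

Support for this approach is narrow and may not extend to emitters. On a handful, compare canonical, randomly rooted, acceptor-first and forced-prefix inputs under sampling and beam search at full budget. Proceed if acceptor retention and recall both improve. Do not carry the recipe over to a model trained only on canonical strings, where it can hurt.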